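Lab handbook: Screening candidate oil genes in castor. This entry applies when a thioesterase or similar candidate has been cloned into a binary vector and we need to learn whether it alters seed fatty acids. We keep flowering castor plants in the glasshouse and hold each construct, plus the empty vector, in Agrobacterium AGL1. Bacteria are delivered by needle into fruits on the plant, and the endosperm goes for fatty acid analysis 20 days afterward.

1. Date each flower at pollination and inject about 40 days later, when oil synthesis peaks. Earlier treatment seems attractive, but almost every seed injected at 20 to 30 days aborts before collection. Much older seeds have little oil left to make.
2. Use a dilute suspension (optical density 0.2) and pierce the seed a second time, so that pressure can escape.
3. Treat at least 25 fruits for every ten needed, controls included, because half or somewhat more will still abort. Add extras, since some survivors may not express the gene.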